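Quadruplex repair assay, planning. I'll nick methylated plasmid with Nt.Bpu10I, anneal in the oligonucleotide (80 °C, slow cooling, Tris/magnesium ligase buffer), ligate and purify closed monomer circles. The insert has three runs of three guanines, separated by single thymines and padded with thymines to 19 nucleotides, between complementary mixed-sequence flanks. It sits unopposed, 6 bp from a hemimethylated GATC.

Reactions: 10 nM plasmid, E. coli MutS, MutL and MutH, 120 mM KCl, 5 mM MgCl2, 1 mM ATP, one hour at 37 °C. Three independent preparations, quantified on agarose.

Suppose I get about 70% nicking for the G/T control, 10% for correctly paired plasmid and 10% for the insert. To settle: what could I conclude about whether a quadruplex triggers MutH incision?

The controls would show that the assay works: 70% nicking of G/T against a 10% background leaves ample room to detect activation. Interpreting the insert's 10%, however, depends on what structure it contains.

An intramolecular quadruplex ordinarily needs four guanine runs, one for each corner of the stacked tetrads. This insert has only three, GGGTGGGTGGG, and the thymine padding cannot supply a fourth. The mixed-sequence flanks are paired in duplex and are unlikely to contribute one. Even a two-tetrad fold would need four separate GG segments, which three GGG runs cannot provide. The insert will most likely be a flexible 19-nucleotide loop, perhaps sampling hairpin or G-triplex folds.

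Three-run sequences can form quadruplexes between molecules, but that would have to involve most of the substrate to make a negative result informative. Association between bulky plasmids at 10 nM is unlikely to do so. Excess oligonucleotide could supply guanines during annealing, but that buffer lacks potassium, and purification of monomer circles removes free oligonucleotide and plasmid dimers. The 120 mM KCl in the reaction would readily fold a suitable four-run sequence, but cannot compensate for a missing run.

The result would therefore show only that this G-rich loop does not stimulate MutH above background, as expected for a loop well beyond the roughly four nucleotides that E. coli mismatch repair handles efficiently. It would allow no conclusion about quadruplexes. The insert should be rebuilt with four runs, for example TTGGGTGGGTGGGTGGGTT, which is also 19 nucleotides, and folding confirmed in the plasmid by dimethyl sulfate protection in potassium versus lithium. The present insert can serve as the loop control. Adding a G/T mismatch to the four-run construct would also distinguish failure to trigger incision from obstruction of MutH at a GATC only 6 bp away.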